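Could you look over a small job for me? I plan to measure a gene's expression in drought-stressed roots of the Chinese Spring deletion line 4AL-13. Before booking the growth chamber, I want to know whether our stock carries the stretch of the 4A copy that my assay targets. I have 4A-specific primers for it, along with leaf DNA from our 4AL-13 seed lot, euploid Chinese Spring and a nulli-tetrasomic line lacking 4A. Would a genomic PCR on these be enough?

A genomic PCR gives a band when the template contains the sequence that the primers target, wherever on the chromosome that sequence sits. With suitable controls, it answers your question directly.

Trouble with 4AL-13 arises when someone turns a band into a map position. The line is nominally broken 0.59 of the way along the long arm, yet it retains sequence from near the tip, probably on a small reattached fragment. Calling a marker proximal to its breakpoint therefore requires that the lines broken more distally retain the marker too. You are asking only whether the sequence is in the plants you will grow. Since you infer no position, this one deletion line is all you need.

1. Use DNA from the seed lot intended for the drought experiment, so that the answer applies to those plants.

2. Run 4AL-13, the euploid, the nulli-tetrasomic and a water blank side by side with the same reaction mix.

3. Confirm that all three DNA samples amplify with primers for a sequence on another chromosome. This keeps a poor extraction from passing as a missing target.

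4. Read the controls first. The euploid should give a band of the expected size, while the nulli-tetrasomic and the blank should give none. If the nulli-tetrasomic gives that band, sort out primer specificity or contamination before continuing.

5. Score 4AL-13. A band of the right size means that it carries the target. No band, from DNA that otherwise amplifies well, means that it lacks the target.

If the sequence is absent, choose another line for measuring that copy. If it is present, book the chamber and sow your seed.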